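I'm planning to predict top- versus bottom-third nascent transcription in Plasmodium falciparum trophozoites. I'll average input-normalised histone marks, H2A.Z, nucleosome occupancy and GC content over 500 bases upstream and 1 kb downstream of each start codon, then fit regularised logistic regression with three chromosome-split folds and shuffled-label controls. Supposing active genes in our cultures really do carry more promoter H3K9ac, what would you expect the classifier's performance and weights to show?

Let's imagine that we get a good held-out AUC, the shuffled labels give 0.5, and we still draw the wrong conclusion. What could those controls have missed?

One candidate is base composition. In this very AT-rich genome, GC content affects recovery in both chromatin and RNA libraries, so features and labels could share a bias that carries across chromosomes and disappears on shuffling. But we have normalised to input and included GC explicitly, and the bias would need to be very large to dominate a contrast between the top and bottom thirds. It may contribute, and a GC-only model would show how much, but it is unlikely to erase a real acetylation difference.

Next, we have anchored on the start codon, and long 5′ leaders put some promoters beyond our 500 bases. That would be serious for a narrow signal. H3K9ac, however, extends over several nucleosomes, across upstream regions and towards the start of the coding sequence, so we should get dilution at worst. Keeping the upstream and downstream averages separate will help.

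The likeliest slip comes when we read the weights. H3K9ac correlates with H3K4me3, H2A.Z and other acetyl marks, and each coefficient describes what a feature adds given the rest. Ridge will share the weight among them, while lasso may keep one and drop another. This barely affects prediction, but a small H3K9ac weight would not contradict its enrichment, so we should standardise the features and also examine it alone.

We should therefore expect performance clearly above chance in all three folds, with an AUC of roughly 0.7 to 0.85 depending on the strength of the enrichment, and about 0.5 after shuffling. H3K9ac should predict high transcription on its own and most likely carry a positive weight in the full model, shared with correlated marks, without necessarily ranking first. That would establish association, leaving causation open.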